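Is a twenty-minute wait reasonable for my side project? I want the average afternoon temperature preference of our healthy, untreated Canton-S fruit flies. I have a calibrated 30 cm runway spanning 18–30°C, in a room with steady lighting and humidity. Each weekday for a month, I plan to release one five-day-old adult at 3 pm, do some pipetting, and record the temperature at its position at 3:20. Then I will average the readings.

Yes, that is reasonable. Long trials cause trouble when many flies have to take turns on a runway. Two dozen twenty-minute trials fill more than a working day, and Canton-S flies prefer warmer temperatures as the day progresses. The resulting average blends morning and afternoon preferences, and a group tested late looks warmer than one tested early. In that situation you would use three-minute trials inside a fixed two-hour window, since single adult Canton-S flies on a 30 cm gradient give much the same average at three minutes as at 10–20.

You are testing one fly a day, always at 3 pm. No fly waits behind another, so the length of a trial cannot push any reading later into the day. Every value describes the same point in the afternoon, which is what you want to know. The wait also costs you little, because you will be pipetting.

Keep your twenty minutes, average the readings, and report the result as the preference at 3:20 pm.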